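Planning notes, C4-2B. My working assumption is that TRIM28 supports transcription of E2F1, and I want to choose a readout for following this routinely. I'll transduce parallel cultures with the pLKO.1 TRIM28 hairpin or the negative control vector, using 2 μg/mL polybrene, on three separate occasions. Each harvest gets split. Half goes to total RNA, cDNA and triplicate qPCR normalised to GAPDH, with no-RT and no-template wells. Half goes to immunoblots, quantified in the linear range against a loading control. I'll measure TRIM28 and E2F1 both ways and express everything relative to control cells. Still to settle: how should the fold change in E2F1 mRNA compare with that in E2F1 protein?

qPCR reports the standing pool of E2F1 message, while the blot reports the protein pool set by translation and degradation. If those two rates per molecule stay the same, protein settles at the same fractional change as its mRNA, after a delay set by the protein's half-life.

Could that delay leave the blot looking unchanged when the message has already fallen? It would need E2F1 protein to survive for days. E2F1 is turned over by the proteasome within roughly a few hours, and a pLKO.1 knockdown is normally harvested several days after transduction, so the protein will have had ample time to follow.

If TRIM28 supports E2F1 transcription, I therefore expect mRNA and protein to fall together, by roughly the same factor. For illustration, message at 0.4 of control, about 1.3 cycles later after GAPDH normalisation, should go with a band at around a third to a half of control. The match won't be exact, since densitometry is less precise, and I won't read a mechanism into a modest gap. I'll compare the paired values across the three transductions, averaging the qPCR triplicates within each and confirming TRIM28 loss both ways.

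Once those pairs agree, qPCR will be my routine readout. It is quicker, easier to quantify and closer to the step I think TRIM28 controls. Blots can be kept for key experiments.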